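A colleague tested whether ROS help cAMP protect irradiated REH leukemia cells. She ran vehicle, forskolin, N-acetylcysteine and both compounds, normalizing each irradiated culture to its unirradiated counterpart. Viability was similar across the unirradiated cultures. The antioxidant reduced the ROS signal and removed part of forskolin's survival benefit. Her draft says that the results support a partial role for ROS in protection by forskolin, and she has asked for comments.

Her interpretation is sound. N-acetylcysteine gives a false impression of ROS dependence when it kills these cells jointly with the agonist, as happens with 8-CPT-cAMP. She used forskolin, which lacks that interaction, and her unirradiated cultures agree. She can keep her data and report killing as 1 − (irradiated viability / matched unirradiated viability), showing how much forskolin reduces it with and without the antioxidant. Lower ROS alongside weaker protection supports her sentence as written, and the usual confirmation with a second compatible scavenger would strengthen it.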